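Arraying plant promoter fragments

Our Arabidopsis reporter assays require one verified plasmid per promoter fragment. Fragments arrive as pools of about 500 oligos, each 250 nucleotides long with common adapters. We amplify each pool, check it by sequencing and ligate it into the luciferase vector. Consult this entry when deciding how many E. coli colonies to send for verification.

1. Budget provisionally for recovering half the fragments. Cloning can badly distort an even pool, so the amplicon check gives only a best case. This allowance has thin support, and step 3 replaces it.

2. Obtain far more independent transformants than picks, with short outgrowth, because cell division only adds siblings.

3. Above all, sequence plasmids from scraped plates, using minimal PCR and many more colonies than you will pick. Keep companion plates for picking, so that the reads describe the population you sample.

4. Compare these reads with the amplicon reads at equal depth, because dropouts and greater inequality expose skew.

5. Sequence a few dozen single clones to find the pure, readable fraction (u) and the error-free fraction (q), since failed picks cost coverage.

6. Set the pick count N by averaging 1 − (1 − u·p·q)^N across all fragments, where p is the scraped frequency. Include zeros, or you will inflate expected recovery.

7. Pick in rounds, and reorder the remainder as a small pool once that is cheaper. Further picking seldom finds depleted fragments.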